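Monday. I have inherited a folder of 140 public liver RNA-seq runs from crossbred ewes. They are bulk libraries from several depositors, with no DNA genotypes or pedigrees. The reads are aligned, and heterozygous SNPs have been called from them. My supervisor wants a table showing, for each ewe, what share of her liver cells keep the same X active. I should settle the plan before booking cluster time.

I should fit two autosomes alongside the X in every ewe, and reject her sample if either gives a folded estimate of 0.60 or more. Some public libraries are imbalanced beyond the X, possibly through pooling, contamination or chimerism, although the cause is unsettled. They can survive reference-bias filtering and give a narrow interval with agreement all along the X. Fitting only the X would put them in my table as skewed ewes.

My order of work will be as follows.

1. I correct mapping bias, require ten reads for each allele and take the deepest SNP in each gene. Sites whose mean reference fraction across ewes falls outside 0.40–0.60 go.

2. I mask pseudoautosomal and escape regions, found as megabase bins averaging under about 0.65 in ewes provisionally at 0.70 or above. If few are skewed, I lower both cutoffs.

3. I fold each reference fraction r to x = max(r, 1 − r). Given at least ten SNPs, I fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, holding μ between 0.5 and 1.

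4. I repeat the calling, SNP filtering and fitting, with thresholds unchanged, on the two sheep autosomes nearest the X in length. I expect 0.50–0.60 from balanced samples and will confirm that here.

5. I apply the rejection rule and plot the three estimates pairwise. Three high values point to a global effect. One high autosome suggests some other allelic effect that could reach the X too.

Only for ewes that pass will I label μ an approximate cell fraction, with parental origin unknown. The table also needs footnotes. X values below 0.60 are hard to tell from balance, and this empirical screen cannot catch artifacts confined to the X. Nearly complete skew will be missed without DNA, because heterozygous sites then look homozygous.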